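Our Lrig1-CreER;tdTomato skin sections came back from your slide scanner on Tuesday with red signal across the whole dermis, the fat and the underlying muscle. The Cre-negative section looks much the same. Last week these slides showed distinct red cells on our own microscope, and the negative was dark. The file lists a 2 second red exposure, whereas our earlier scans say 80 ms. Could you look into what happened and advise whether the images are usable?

The red channel was almost certainly overexposed. Two seconds is 25 times your earlier setting, enough to make autofluorescence in dermis, fat and muscle look bright, which explains the matching Cre-negative section. Don't use these scans for counting or figures, as rescaling cannot recover saturated pixels. The slides are probably fine.

I can't tell from these details why the setting changed, but auto-exposure or the wrong saved profile is likeliest, and the scan log should help distinguish them.

1. Check a positive and the negative on your own microscope using last week's settings.
2. If they look as before, have that pair rescanned at a fixed 80 ms, matching the earlier filter, gain and illumination. Distinct, unsaturated cells and a dark negative mean the batch can be rescanned with that profile.
3. If only the scanner still shows diffuse red, its filter set and display scaling need checking. Use your microscope meanwhile.
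4. If both instruments show it, suspect the mountant or storage, and remount or use spare sections.

Keep the slides cold and dark, and compare the rescans with identical display limits, since automatic contrast can make even a good negative look red.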